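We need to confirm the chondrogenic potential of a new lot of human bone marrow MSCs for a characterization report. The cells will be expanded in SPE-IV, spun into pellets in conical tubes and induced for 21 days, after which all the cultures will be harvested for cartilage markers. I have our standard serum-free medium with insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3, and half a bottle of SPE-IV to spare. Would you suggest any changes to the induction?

Induce the pellets in your standard chondrogenic medium as it stands. Marrow MSCs expanded in SPE-IV differentiate in that format with no expansion medium added.

The answer changes when the same cells are embedded in agarose. There the ITS medium fails to sustain them, even though chondrocytes appear to survive, and you would include 5% SPE-IV from embedding onward to obtain good day 10 viability while allowing differentiation. All of your cultures will remain pellets until harvest, so that adjustment does not apply.

Use high-glucose DMEM containing 10 ng/mL TGF-β3, 50 ng/mL BMP-2, 1% ITS, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate and 1% penicillin/streptomycin. Spin down equal numbers of cells in replicate tubes, save some uninduced cells as a baseline, and follow your normal feeding schedule. On day 21, compare cartilage markers with that baseline and report the outcome as chondrogenic potential in pellet culture.

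Go ahead with the assay, and save the spare SPE-IV for growing cells.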